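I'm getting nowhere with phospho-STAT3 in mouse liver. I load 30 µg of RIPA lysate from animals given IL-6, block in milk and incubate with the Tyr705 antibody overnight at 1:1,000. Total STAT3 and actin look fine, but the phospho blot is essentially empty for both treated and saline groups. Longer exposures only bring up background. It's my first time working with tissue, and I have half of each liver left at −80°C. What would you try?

I'd re-extract a piece of liver with fresh phosphatase inhibitors and swap the milk for BSA. Standard RIPA doesn't adequately protect phosphotyrosine, so total STAT3 can look fine after the phosphate has gone.

- Loss during extraction is my first suspect. Chip off 30 to 50 mg on dry ice and homogenise without prior thawing in 0.5 to 1 mL cold RIPA with protease inhibitors, 1 mM activated orthovanadate and 20 mM sodium fluoride. Vanadate matters most for tyrosine sites. Sonicate to release nuclear STAT3, spin, avoid the fat layer and promptly boil in sample buffer.
- Detection may be weak. Milk in the primary incubation can reduce signal, so use 5% BSA in TBST, load 50 µg and check that the secondary matches.
- The stimulation may have missed. Liver signal is strong about 15 to 60 minutes after IL-6 and fades over the next few hours, so check your timing, dose and cytokine stock.

Run old and new extracts from one treated and one saline mouse beside a positive control, such as HepG2 cells given 20 ng/mL IL-6 for 15 minutes. A blank control points to the antibody or detection reagents. If only the control works, try homogenising frozen powder directly in hot 2% SDS before repeating the injections, and freeze future livers immediately on removal.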